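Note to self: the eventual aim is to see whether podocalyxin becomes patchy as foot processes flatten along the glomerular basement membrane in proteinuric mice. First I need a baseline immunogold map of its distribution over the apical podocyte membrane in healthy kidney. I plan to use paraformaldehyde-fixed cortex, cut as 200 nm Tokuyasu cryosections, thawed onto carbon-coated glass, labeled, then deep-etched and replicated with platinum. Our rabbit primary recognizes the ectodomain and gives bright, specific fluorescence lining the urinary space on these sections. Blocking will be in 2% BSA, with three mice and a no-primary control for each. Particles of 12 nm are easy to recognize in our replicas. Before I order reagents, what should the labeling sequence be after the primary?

The primary is a rabbit antibody against the ectodomain, and it already gives specific fluorescence on these sections, so the epitope survives fixation and sectioning. The obvious next step is an anti-rabbit secondary carrying 12 nm gold. I need to decide whether anything about this preparation makes that inadequate.

Fluorescence collects signal through the whole 200 nm, whereas gold of this size mostly labels exposed surfaces. That could disappoint with a buried antigen, but this one faces the open urinary space, and a platinum replica displays exposed surfaces anyway. Podocalyxin's dense negative charge might reduce labeling efficiency, yet it is abundant, and I need its distribution more than an absolute molecule count. Ultrasmall gold with silver enhancement would add variable particle sizes when I can already recognize 12 nm particles easily.

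A bridging antibody would increase the signal, but it would also gather several particles around each primary and move them farther from the epitope. Since I eventually want to measure patchiness, I do not want to manufacture clusters. A direct secondary can give occasional doublets too, though these should be much smaller than patches on the scale of foot processes.

Proteinuric mice may have their own IgG in the urinary space. Using a rabbit primary largely removes that concern, provided the secondary does not recognize mouse immunoglobulin. The BSA block is compatible, and the planned no-primary controls should reveal nonspecific binding in each animal.

After the primary, I will wash five times for three minutes in PBS with 0.1% BSA, then incubate for one hour with 12 nm gold goat anti-rabbit IgG in blocking buffer. I will repeat the washes, rinse in plain PBS, postfix in 2% glutaraldehyde for ten minutes, and rinse in water before freezing, etching and replicating. My one added precaution is to order the conjugate cross-adsorbed against mouse IgG. I am fairly sure this ordinary two-step labeling will give a sound baseline.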